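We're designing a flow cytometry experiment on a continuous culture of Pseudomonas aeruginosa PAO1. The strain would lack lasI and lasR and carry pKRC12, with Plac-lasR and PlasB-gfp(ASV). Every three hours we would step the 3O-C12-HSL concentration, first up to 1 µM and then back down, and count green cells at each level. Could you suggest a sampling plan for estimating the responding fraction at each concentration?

Start with a ΔlasI host that keeps chromosomal lasR, and measure its reset time before fixing the step length. In PUPa3, pKRC12 fails to make up for a lasR deletion, and induced cells remain fluorescent for hours after signal removal. If your PAO1 culture behaves similarly, the double mutant will give an empty green gate, while a responsive host will read too high on the descending steps.

Labs see differing results with this system, so check yours in flasks first. Follow both hosts' fluorescence and OD for at least six hours with signal or solvent. Return to the double mutant only if it clearly responds.

Use separate cultures for log-spaced doses from about 1 nM to at least 10 µM, and confirm a plateau. Save intensity along with percent positive, because the percentage can level off first.

Then wash low-dose and high-dose cells into signal-free medium and sample until they match uninduced controls. Hold ascending steps for at least six hours, and descending steps for the vessel's washout time plus the measured recovery.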